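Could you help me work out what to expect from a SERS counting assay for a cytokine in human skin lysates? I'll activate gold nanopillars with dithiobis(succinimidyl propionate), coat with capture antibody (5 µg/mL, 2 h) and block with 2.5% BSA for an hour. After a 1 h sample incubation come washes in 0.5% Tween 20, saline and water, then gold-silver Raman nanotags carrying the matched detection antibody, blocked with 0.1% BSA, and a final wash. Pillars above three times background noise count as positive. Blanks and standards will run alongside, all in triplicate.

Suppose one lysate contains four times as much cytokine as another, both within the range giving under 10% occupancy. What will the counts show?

Let's start with one pillar. It scores positive if it captures a cytokine molecule and that molecule picks up a nanotag. With identical incubations and capture sites far from saturation, the mean number of labelled molecules per pillar is proportional to concentration. We needn't capture every molecule, because the same efficiency applies to both samples.

Could we lose counts when two molecules share a pillar? With Poisson loading, 10% occupancy corresponds to a mean of about 0.105 molecules per pillar. A quarter of that gives 2.6% occupancy, so our ratio is about 3.85 at the top of your range and closer to four below it. That is a small correction.

Next we should consider tags that stick without cytokine. They would add a floor to both counts and compress the ratio. For illustration, true occupancies of 8% and 2% with a 0.2% floor give about 3.7, whereas a 2% floor gives about 2.5. So the background must approach the weaker signal to matter much. Here the BSA covers exposed surface and consumes leftover reactive ester, the tags are blocked, and the washes remove loosely held material. We would expect a low floor, and the blanks let us measure and subtract it.

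We might also count the wrong protein from the lysate, which a buffer blank would miss. But it would generally have to bind both antibodies of a matched pair and survive washing, at a level comparable to the target. Nothing here suggests that.

So we expect about four times as many positive pillars for the richer lysate, after blank subtraction and for equal numbers of pillars scanned, such as about 8% against 2%. The raw ratio will be slightly below four, and individual positive pillars should be about equally bright in both samples. Provided the weaker sample is clearly above the blank, the standard curve should recover the fourfold difference.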